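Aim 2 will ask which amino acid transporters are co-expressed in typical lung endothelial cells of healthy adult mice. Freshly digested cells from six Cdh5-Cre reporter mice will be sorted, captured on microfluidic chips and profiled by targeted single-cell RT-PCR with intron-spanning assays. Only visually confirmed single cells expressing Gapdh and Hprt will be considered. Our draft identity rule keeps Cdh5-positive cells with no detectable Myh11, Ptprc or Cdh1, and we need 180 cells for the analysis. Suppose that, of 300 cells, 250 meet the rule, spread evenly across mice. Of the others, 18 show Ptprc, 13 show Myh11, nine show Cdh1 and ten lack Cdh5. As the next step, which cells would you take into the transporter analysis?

Your rule leaves 250 cells against a requirement of 180, or about 42 per mouse where 30 would do. Numbers give you no reason to relax it, so what matters is whether it admits the wrong cells or discards ones you need.

Forty cells, about 13%, carry a leukocyte, smooth muscle or epithelial marker. That is plausible in digested lung, where endothelium lies tightly against its neighbours and an attached fragment can escape visual inspection. Cdh5-Cre can also label blood lineages. Some could be unusual endothelial cells, but your question concerns typical ones, and a neighbour's transcripts could create precisely the false co-expression you want to avoid.

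Could free RNA be contaminating everything? If it were abundant, I would expect foreign markers in many more chambers, often together. Each appears in only 3 to 6% of cells. Some contamination will escape three markers, but even if you missed one case for every four caught, that would leave about ten among 250. Those could produce a rare transporter pairing, but hardly a dominant pattern.

The ten cells lacking Cdh5 may well be endothelial cells in which detection failed. Recovering them would add 4% to your sample and narrow the error bars by only about 2%, which does not justify uncertain identities. Requiring Hprt may favour cells with more RNA, but it also makes an undetected transporter more believable. The even spread across mice means no single animal dominates.

With 250 cells, a combination present in a fifth of the population should appear about 50 times, or roughly eight times per mouse. That is enough to describe common combinations.

I would take all 250 cells that meet the rule into the transporter analysis and leave out the other 50, keeping the rule as drafted. As you analyse them, check that the main pairings recur across mice after allowing for each cell's housekeeping signal. I am confident this is the right set for your aim.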